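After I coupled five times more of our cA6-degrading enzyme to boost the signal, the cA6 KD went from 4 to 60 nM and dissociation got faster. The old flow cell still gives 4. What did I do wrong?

Probably just too much enzyme. My best bet is that crowding lets neighbours assemble into active oligomers and cleave cA6. The products leave quickly, which the fit reads as faster dissociation and weaker binding. Mass transport alone would make dissociation look slower.

- To check, run a nonhydrolysable analogue over both cells (fully 2′-fluoro cA6 if the 2′-OH is the nucleophile), or compare a catalytically dead mutant at both densities. If the gap closes, turnover is responsible.
- If it persists, suspect crowding or damage from heavier coupling, and use shorter activation or biotin tag capture.

For now, return to the original loading, run at 50 to 100 µL/min, and add replicates and blanks. An Rmax of 10 to 20 RU is plenty. Treat even the 4 nM as an apparent KD until you've excluded cleavage. Halve the loading until KD plateaus, signal permitting, and check against the analogue, since dilution won't stop active monomers or permanent dimers.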